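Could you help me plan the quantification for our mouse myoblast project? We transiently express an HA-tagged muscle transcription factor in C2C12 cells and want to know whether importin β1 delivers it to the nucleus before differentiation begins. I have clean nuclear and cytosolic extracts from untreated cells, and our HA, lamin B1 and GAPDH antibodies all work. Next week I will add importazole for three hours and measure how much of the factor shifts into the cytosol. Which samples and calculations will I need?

Plan for the possibility that you will see no cytosolic gain. Three hours of importazole can be enough to shrink the total pool of a protein expressed from a transfected plasmid. Both bands may then fade despite a real import block, and long-lived markers such as lamin and GAPDH may give no warning. What you need to establish is whether the nucleus loses more than that general decline explains.

1. Most importantly, transfect parallel dishes with an HA-tagged protein that stays outside the nucleus, driven by the same promoter. Each construct needs a drug dish and a vehicle dish.

2. Save some whole lysate from every dish and blot it for HA. The decline is not universal: findings vary among labs, and the limited HeLa evidence may not apply to myoblasts. Check also that your two proteins change alike, since the control is a poor yardstick if their turnover responds differently. A steep drop calls for a viability test and a milder or shorter treatment.

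3. Fractionate the remaining cells, and probe both fractions for both markers to assess purity.

4. Divide nuclear HA by lamin to get N, and cytosolic HA by GAPDH to get C.

5. Treat the control's nuclear band as background, and use its cytosolic loss to gauge the general decline.

6. Work out R = (N_drug / N_vehicle) / (C_drug / C_vehicle) separately for three or more independent experiments. Any loss shared equally by the compartments divides out. Do not trust R if your factor's nuclear band barely clears background.

7. Conclude that import is impaired if R stays below one across repeats and the control has no comparable nuclear loss. If both fractions fall by the same proportion, the cells probably just contain less protein.

8. Back up the conclusion with an importin β1 co-immunoprecipitation and microscopy of mutants with weakened binding.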